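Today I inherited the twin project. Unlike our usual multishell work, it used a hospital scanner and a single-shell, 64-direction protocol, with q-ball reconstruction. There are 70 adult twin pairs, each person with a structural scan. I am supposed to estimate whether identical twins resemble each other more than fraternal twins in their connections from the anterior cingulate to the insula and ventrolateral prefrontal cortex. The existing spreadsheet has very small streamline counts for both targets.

These counts come from an algorithm stepping through voxels where several fiber populations share one signal. Whatever the scanner, the lateral cingulate fibers must cross much larger anterior–posterior bundles that can capture the streamlines. I might end up measuring twin resemblance in tracking failure.

I will first see whether front-to-back orientations dominate between seed and targets. If so, I will outline that deep frontal white matter on a template, avoiding the poorly aligned cortical boundary. After matching voxels and orientations across people, I will sample a few hundred common directions and calculate each one's across-person standard deviation in every voxel.

The decisive operation is F′ = F / SD, applied within that region in each native scan, because it lifts small, consistent amplitudes. Then I will rerun tracking with the original settings.

I want tracer-compatible routes and selective gains at my two targets, as a general rise would suggest flattening. Validation is thin, and absent for multi-tissue deconvolution, so I will compare cohort halves, keeping pairs together, and report twin correlations both ways.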